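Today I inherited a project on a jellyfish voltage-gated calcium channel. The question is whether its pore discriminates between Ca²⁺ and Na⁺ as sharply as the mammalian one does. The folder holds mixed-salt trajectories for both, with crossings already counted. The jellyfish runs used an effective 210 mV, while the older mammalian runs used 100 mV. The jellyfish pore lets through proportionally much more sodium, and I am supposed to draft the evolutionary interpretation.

These counts arise from ions competing under a driving field, with bound Ca²⁺ holding Na⁺ back. Around 200 mV, even a selective simulated pore can pass both about equally, so my apparent species difference could come entirely from voltage. I will rerun the jellyfish model at 100 mV, setting the field from V = fELz (charge-scaling factor times field times box height), and gain events through longer replicates. I will compare only matched-voltage ratios, with counting intervals. This pore's threshold is unknown, but my two series will show whether voltage mattered.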